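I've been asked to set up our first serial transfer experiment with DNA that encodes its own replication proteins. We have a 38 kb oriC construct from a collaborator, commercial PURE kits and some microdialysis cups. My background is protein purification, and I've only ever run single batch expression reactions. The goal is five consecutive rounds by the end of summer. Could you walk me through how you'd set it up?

I'd get one round working convincingly before attempting transfers, because each round must amplify at least as much as you dilute. First sequence the construct and ask your collaborator which proteins it encodes, which must be added, and what buffer they use. Get purified replication mix as a positive control if you can. The template must be supercoiled, so use wide-bore tips and don't vortex.

Start with 10 to 20 µl batch reactions at 30°C, with 0.1 to 1 nM template (1 nM is about 25 ng/µl), sampling at 0, 2, 6 and 16 hours. PURE needs added dNTPs, initially about 0.3 mM each, and NAD if you use E. coli ligase. Standard PURE conditions tend to inhibit replication, so titrate magnesium and, if the kit allows, lower the NTPs and tRNA. Include no-template, no-dNTP and chloramphenicol controls, the last to show that replication depends on translation.

Measure amplification by qPCR at oriC and two distant sites, and confirm full-length product on a 0.5% gel. With template from a dam-positive strain, DpnI resistance identifies new DNA, provided the reaction lacks Dam. If nothing amplifies, add the purified mix. Rescue points to poor expression, and you can then add proteins individually to find the limiting one, starting with primase and single-stranded DNA-binding protein. No rescue points to the buffer or template.

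Bring in the cups if expression runs out too early. Use a roughly 10 kDa membrane and at least ten volumes of feed containing all the small molecules, including dNTPs, and seal against evaporation.

Smaller circles that keep oriC replicate faster and can take over within a few transfers. Include 8% (w/v) dextran 200,000 in the reaction and any feed, from optimisation onwards. It can suppress them over a series as short as yours, possibly by limiting DNA breakage and religation. The benefit may vary with your setup, so run a series without it for at least three rounds, since early rounds can look alike.

Once you reliably get 20-fold or more, run three lineages, transferring 1:10 directly into fresh mix and freezing a sample each time. Carry the controls along too, and sequence the final product. If small bands appear, gel-purify full-length DNA from the previous round. Allow a month for optimisation and two weeks for transfers plus a repeat, and reserve one PURE lot in single-use aliquots for the whole series.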